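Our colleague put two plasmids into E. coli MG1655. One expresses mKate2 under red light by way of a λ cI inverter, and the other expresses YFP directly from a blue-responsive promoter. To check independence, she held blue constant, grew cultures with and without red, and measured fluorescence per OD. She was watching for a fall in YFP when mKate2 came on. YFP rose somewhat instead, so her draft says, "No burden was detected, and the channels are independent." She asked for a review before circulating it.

Begin by writing the expected cI level beside each condition. Without red, mKate2 is off precisely because cI is high. With red, cI falls. Her supposedly resting control thus contains the most repressor, and cI can lower a partner's expression without a designed binding site. The rise she dismissed fits relief of that suppression. Looking only for a fall could catch burden but would miss this.

She should report R, the background-corrected YFP per OD with red divided by that without red. A reproducible value above one points toward the repressor, and one below points toward burden. Even a value of one could reflect cancellation. Both reporters should then be mapped across both intensities, including zero and red levels around 1–2 µW/cm², where these sensors can already be half activated.

The essential additional strain keeps the red sensor but lacks the inverter. Flat YFP across red levels would implicate the inverter, without proving off-target DNA binding. Its reversed and often much weaker output also means burden is unmatched. The effect is thinly documented and not universal, so she should withhold "independent" until she has these measurements.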